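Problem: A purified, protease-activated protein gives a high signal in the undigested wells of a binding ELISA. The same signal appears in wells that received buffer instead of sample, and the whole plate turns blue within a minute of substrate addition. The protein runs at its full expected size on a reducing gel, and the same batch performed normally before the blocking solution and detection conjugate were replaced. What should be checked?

Check the new conjugate and blocker, since signal in buffer-only wells means the background is independent of your protein.

1. The conjugate is most likely too concentrated. Recheck its dilution and titrate from about 1:5,000 to 1:100,000. Confirm that it doesn't recognise the coating protein.
2. The blocker may be ineffective or binding the conjugate. Return to the old formulation or try 1 to 3% BSA, avoiding milk with streptavidin detection.
3. The substrate may be contaminated. TMB should stay colourless in a clean well, so replace it if it turns blue.

One plate without sample can separate these. Cross old and new blocker with old and new conjugate, include uncoated and no-conjugate wells, and wash five times with 0.05% Tween 20. Reassess masking once blanks read below about 0.1.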